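To install a gene edit, you can deliver the editor with polyethylenimine. The edit is permanent, yet the edited share of the culture can shrink, probably because those cells took up the most toxic reagent and their neighbours outgrow them.

Similarly, dividing T cells carrying an HIV reporter lose integrated copies over time, probably because cells expressing viral genes fall behind. Late counts can then hide a drug's effect on integration. In both cases, growth changes whom you are measuring.

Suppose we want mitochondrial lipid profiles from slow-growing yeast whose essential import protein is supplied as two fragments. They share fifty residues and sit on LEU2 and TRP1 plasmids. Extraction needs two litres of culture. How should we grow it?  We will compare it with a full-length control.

Here too, handicapped cells must multiply before measurement, so any that escape will gain ground. The split is our handicap, and recombination through the overlap probably supplies the escape by rebuilding the gene. Lipid differences would look too small.

Viability demands only the protein's function, so it cannot guarantee both plasmids. Sampling early is no safeguard either, since full-length protein can return in one nonselective night. Use synthetic glucose medium lacking leucine and tryptophan for every plate, starter and flask, including the control's. That can keep full-length protein undetectable. Immunoblot each split preparation, and discard any containing it.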